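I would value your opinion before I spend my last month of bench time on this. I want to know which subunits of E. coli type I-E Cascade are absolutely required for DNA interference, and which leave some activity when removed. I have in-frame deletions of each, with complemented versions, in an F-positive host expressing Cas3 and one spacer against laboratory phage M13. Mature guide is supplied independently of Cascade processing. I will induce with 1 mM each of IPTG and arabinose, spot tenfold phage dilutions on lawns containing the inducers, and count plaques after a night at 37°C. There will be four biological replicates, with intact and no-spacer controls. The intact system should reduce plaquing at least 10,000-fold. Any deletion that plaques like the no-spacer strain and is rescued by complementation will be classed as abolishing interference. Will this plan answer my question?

Much of this design protects you well. In-frame deletions with complementation address polar effects and stray mutations, and supplying mature guide means that losing Cas6e will not look like an interference defect merely because processing stopped. Escape phage should be rare enough to set only the floor of the assay, which your intact control will reveal. Loss of the F pilus would make a strain look resistant, so it cannot explain a deletion that plaques freely.

The harder part is what free plaquing means. A plaque is the outcome of many rounds of infection, and it counts as one whether the phage spread easily or with some difficulty. M13 starts replicating soon after entry, and an infected cell keeps releasing progeny. Suppose a crippled Cascade clears a fifth of incoming genomes and the rest outrun it. You would lose roughly a fifth of the plaques at most, which is hard to see in tenfold spots, and the remainder could look normal by morning.

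Your 10,000-fold window therefore measures degrees of strong protection, while weak interference and none can both sit at the no-spacer end. Four replicates would reproduce that ambiguity, and complementation would rescue either kind of mutant. Full induction helps a weak complex, but cannot guarantee that it wins the race. You could end up calling a subunit absolutely required when it belongs in the very category you hope to distinguish.

So the plan answers only part of your question. Run the plaque assay in the first week, then give the remaining time to following loss of a low-copy plasmid carrying the same protospacer and PAM in every apparently dead mutant. Grow them induced, without selection for that plasmid, for several dozen generations, so that slow clearance accumulates. Include a matched plasmid lacking the target in each strain to measure spontaneous loss. I cannot predict which deletions will retain activity, but I am confident that plaques alone cannot exclude it. Report any that fail both tests as having no detectable interference.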